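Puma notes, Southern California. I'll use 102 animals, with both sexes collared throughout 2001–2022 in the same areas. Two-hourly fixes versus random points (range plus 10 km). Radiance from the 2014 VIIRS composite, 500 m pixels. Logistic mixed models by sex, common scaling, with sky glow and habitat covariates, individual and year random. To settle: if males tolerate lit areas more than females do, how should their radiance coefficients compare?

We're using a method built for fairly stable habitat maps and animals choosing among comparable options, so let's check both properties.

Lighting changed between 2001 and 2022, and one map will mislabel some places. But at 500 m, the main contrast is between established cities and dark mountains, which largely persisted. Both sexes were also followed in the same areas and years, so they share the error. It might weaken both slopes somewhat, but reversing their order would take a large, sex-specific mismatch, which is unlikely.

Males range farther, so their available points could include different amounts of city. That matters if the response is strongly curved, but shared study areas and broad buffers should give both sexes overlapping light ranges. Common scaling then puts their slopes in the same units.

If males are more tolerant, we expect their radiance coefficient to be higher than the females'. Most likely both will be negative, with the male value closer to zero, meaning weaker avoidance at the same sky glow and habitat. We should judge that from the male-minus-female difference and its animal-level interval, since significance in only one sex would not establish a difference.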